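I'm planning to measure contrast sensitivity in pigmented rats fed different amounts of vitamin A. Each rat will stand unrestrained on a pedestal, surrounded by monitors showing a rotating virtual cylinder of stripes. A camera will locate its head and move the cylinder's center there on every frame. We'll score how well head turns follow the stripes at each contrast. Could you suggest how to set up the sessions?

Make the center follow gently. In one mouse setup, rapid shifts leave animals visibly agitated, and their jerks sometimes provoke more shifts. Startle from sudden movement is the likely cause, though tracking errors could be responsible. Check for the same cycle in rats.

Drive the center with a moving average of head position, leaving stripe rotation and scored angles out of it. Twenty frames is workable for mice, but duration depends on frame rate. With live rats, lengthen the window until any cycling stops, then use the shortest successful setting for every diet.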